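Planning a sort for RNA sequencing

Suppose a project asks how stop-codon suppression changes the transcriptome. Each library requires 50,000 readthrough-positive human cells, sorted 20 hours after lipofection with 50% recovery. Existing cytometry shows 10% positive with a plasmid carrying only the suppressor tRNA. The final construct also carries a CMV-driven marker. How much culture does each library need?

Using 10% suggests one million cells, which could leave the libraries badly short. A strong Pol II cassette sharing the plasmid, tandem or convergent, can reduce the fraction with Pol III activity severalfold while marker expression and responder brightness appear normal.

Provisionally assume 1%. The harvest equals the target divided by the product of positive fraction and recovery: 50,000 ÷ (0.01 × 0.5), or ten million cells. Preferably, move the marker to another plasmid. Because this margin rests on limited evidence, measure your chosen design's positive percentage among all live cells before booking the sorter.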